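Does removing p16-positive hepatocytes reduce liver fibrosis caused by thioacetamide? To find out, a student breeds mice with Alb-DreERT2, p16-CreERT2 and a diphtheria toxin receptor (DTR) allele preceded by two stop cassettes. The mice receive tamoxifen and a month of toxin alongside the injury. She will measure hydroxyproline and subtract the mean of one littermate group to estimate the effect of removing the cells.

Subtracting Dre-negative controls could count unintended scarring as an ablation effect.

Each driver leaves cells behind one stop, so stray deaths ≈ population × fraction recombined × lethal leak probability. Hepatocytes vastly outnumber p16-positive cells, so Dre's contribution probably dominates.

Call its scarring L, baseline fibrosis B and the ablation effect A. Assuming additivity, experimental mice show B + A + L. Subtracting Dre-negative mice (B) leaves A + L. Subtracting Alb-DreERT2;DTR mice (B + L) leaves A.

Therefore choose the latter, with identical tamoxifen, toxin and injury. Leak remains unproven, so check L in uninjured, induced controls with and without toxin.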